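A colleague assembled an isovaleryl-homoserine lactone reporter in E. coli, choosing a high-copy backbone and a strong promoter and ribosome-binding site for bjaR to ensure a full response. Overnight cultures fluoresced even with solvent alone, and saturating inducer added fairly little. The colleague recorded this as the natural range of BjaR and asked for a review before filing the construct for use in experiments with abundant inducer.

The narrow range probably reflects BjaR overproduction, which can both activate transcription without ligand and reduce induced expression. Before blaming the protein, lower its translation about a hundredfold with BBa_B0033, and also test a weaker design. Keep the reporter unchanged. Background should drop sharply, and the maximum may rise. Repeat the full titration, because the size of the benefit is uncertain in other strains. The half-maximal dose will increase, but your inducer is abundant. Keep the best-contrast version that you can dose at ten to twenty times that value.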